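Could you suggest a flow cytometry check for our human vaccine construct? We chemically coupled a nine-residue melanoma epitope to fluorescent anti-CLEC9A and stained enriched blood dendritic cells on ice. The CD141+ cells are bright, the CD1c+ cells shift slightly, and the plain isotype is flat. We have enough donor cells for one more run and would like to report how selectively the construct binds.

Couple the same peptide to your isotype at similar loading. A minimal epitope can itself bind dendritic cells, even on ice, which a plain isotype cannot reveal. Fifteen minutes before staining, add 100 µg/ml unlabelled anti-CLEC9A, 15 µM free peptide, both or neither. If the peptide contributes, free peptide should largely remove isotype-conjugate staining, while receptor blockade leaves some targeted signal. In that case, rebuild with a longer peptide or, preferably, genetically fused full-length antigen, and retest. The evidence comes from one epitope in mice, so let these tubes decide for yours.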